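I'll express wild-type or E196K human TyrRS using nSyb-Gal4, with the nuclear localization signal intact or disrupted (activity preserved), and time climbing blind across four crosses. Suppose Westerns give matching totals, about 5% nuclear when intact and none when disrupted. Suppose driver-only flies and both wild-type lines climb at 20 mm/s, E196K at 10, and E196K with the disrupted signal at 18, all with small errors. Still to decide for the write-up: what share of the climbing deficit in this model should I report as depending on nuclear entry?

Let's put the gaps on the board. With the signal intact, E196K takes us from 20 to 10 mm/s, a deficit of 10. With the signal disrupted, we compare against the matching wild-type line and go from 20 to 18, a deficit of 2. Disrupting the signal therefore removes 8 of the 10.

Before crediting the nucleus, we should ask where the excluded protein goes. It stays in the cytoplasm, so could we be seeing a changed cytoplasmic dose? Totals match, so that pool rises from 95% to 100% of the total, an increase of about 5%. To explain our result, that small rise would have to erase most of the deficit. That would take an implausibly steep dose response, and more of a toxic mutant should, if anything, worsen climbing. We can set it aside.

Could the signal mutation instead help by damaging the protein or changing climbing on its own? Abundance and activity are preserved, and wild-type TyrRS with the disrupted signal climbs exactly like the driver-only flies. We could imagine those residues mediating some separate toxic interaction, but nothing here points to one, and loss of import is the change we actually observe.

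So we report that about 80% of the E196K climbing deficit in this model depends on nuclear entry, calculated as (18 − 10)/(20 − 10) and measured by disrupting the localization signal. The remaining 20%, or 2 mm/s, persists without detectable nuclear TyrRS.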